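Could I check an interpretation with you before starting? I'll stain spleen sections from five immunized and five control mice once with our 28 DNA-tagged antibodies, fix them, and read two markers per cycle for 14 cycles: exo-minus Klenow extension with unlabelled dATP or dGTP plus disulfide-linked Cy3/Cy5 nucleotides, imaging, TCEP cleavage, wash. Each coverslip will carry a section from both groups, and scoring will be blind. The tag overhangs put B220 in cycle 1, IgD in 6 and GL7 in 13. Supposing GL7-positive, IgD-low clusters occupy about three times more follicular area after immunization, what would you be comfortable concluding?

The thing I notice is that GL7, the marker your result rests on, isn't read until cycle 13. Its tag has to advance correctly through twelve earlier rounds, so could stalling or misincorporation leave it dim or out of step by then?

Each extension is very short and stops because the next required nucleotide is missing. Klenow does that well even without proofreading. As a rough illustration, losing 1 to 2% of tags per cycle would leave about 80 to 90% in register for GL7, which is ample for seeing a germinal centre. The few tags that slip would give faint signal in other cycles, whereas you're scoring compact GL7-bright patches that coincide with holes in the IgD staining, recorded seven cycles earlier, within follicles outlined in cycle 1.

To manufacture a threefold difference, the errors would also have to treat immunized and control tissue very differently. But the two sections share a coverslip, so GL7 is read in the same cycle with the same enzyme mix and washes. Modest dimming might trim the cluster edges in both, but it wouldn't come close to tripling the area in one. I'd keep your cycle order.

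So I'd be comfortable concluding that immunization induced a splenic germinal centre response, with germinal centres occupying about three times as much follicular area at the time you sampled. Clustered B220-positive, GL7-positive, IgD-low cells inside an IgD-bright mantle are the classic appearance, and a few in the controls would be normal background activity. Calculate the area fraction across several follicles for each mouse and compare the five values against the other five. If the increase is reasonably consistent between animals, that's a sound result.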